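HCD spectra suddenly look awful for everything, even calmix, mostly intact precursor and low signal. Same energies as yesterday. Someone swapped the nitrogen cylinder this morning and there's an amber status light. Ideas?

The HCD cell is almost certainly short of nitrogen after the swap. That gas both fragments ions and helps trap them in the C-trap, so losing it explains the intact precursor and the low signal together.

Pause the queue and read the warning in Tune's instrument status. Then check that the cylinder valve and any downstream shutoff are open, that the cylinder is full and is the right grade of nitrogen, and that the regulator delivers the pressure in your instrument manual while gas is flowing. A closed valve or a regulator left backed off is likeliest. If the pressure sags, look for a kinked line or leaking connection. A lower than usual vacuum gauge pressure would also fit missing collision gas.

If the line was open to air, purge it, then allow 15 to 30 minutes to settle. Once the light is green, rerun calmix at yesterday's energy. Don't raise energies or recalibrate while the gas is low, as you would be compensating for the fault.

If the supply is correct but the warning persists, send the status readbacks to service, since the internal gas valve or regulator may be stuck. Plan to rerun anything acquired since the swap.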